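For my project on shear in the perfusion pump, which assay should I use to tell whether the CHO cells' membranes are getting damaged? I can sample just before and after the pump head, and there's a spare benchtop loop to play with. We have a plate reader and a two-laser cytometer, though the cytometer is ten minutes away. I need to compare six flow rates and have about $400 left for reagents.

Use an LDH release assay on the plate reader. It picks up both leaky cells and those destroyed outright, which cytometry misses, and a colorimetric kit should fit your budget.

Run the six flow rates on the spare loop, using fresh cells at the same density, volume and temperature each time. A single pass may release too little to detect across the pump head, so recirculate and sample at 0, 15, 30, 60 and 120 minutes. Aim for three independent runs per rate, with a gently mixed, unpumped control alongside.

Spin samples promptly at 300 g for five minutes and assay the supernatants the same day, since freezing can reduce activity. Include a medium blank, particularly if you use serum, and a Triton-lysed sample for total LDH. Dilute that lysate first to find the linear range, because dense CHO cultures easily saturate the assay. Subtract the unpumped release and plot percent release against pump passes (flow rate times time, divided by loop volume), as faster flow also means more trips through the head.

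If you also care about brief tears that reseal, pump cells with 10 kDa FITC-dextran, wash, add PI and count green, PI-negative cells against an unpumped control. The trapped dextran will survive the walk to the cytometer.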